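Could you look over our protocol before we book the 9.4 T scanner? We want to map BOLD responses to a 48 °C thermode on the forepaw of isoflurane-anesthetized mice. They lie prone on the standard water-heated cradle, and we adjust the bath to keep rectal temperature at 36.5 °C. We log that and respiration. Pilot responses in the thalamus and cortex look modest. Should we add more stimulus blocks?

First find out whether the paw is the only place receiving painful heat. Your mice lose warmth all over, and the cradle replaces it through a small patch of belly. That patch can reach 44–47 °C while the core is normal and the back is near 35 °C. Heat nociceptors start firing around 40–42 °C.

Calibrate thin fiber-optic probes inside the magnet. With a mouse in the bore and its core stable, measure between skin and cradle directly over the pipes, at mid-trunk and at the front. Record back, scalp and air temperatures too, keeping every site separate.

If any contact exceeds about 39 °C, warm the surroundings so the floor can run cooler. Ideally, support the mouse on a grid in a chamber with separately heated floor and shell, with air near 36 °C. Confirm that rectum, back and belly stay within about 0.5 °C of target, and measure what the thermode delivers at the paw.

Ongoing noxious heat may inhibit responses elsewhere, but a BOLD gain from even warming is unproven. Repeat your pilot before adding blocks.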